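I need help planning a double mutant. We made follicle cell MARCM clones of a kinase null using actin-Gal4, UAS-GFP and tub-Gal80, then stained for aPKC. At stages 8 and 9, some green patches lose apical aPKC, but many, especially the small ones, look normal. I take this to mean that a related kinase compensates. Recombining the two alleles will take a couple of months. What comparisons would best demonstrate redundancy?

Before crossing anything, find out whether those normal patches are mutant. From stage 6, cells that retain Gal80 can express GFP, probably because actin-Gal4 becomes too strong to repress. A fully penetrant defect would then look partial. Size cannot help, since a small patch could be a late clone or a leak.

1. Stage your existing images and rescore chambers younger than stage 6. Regard later genotypes as uncertain.

2. Measure leakage yourself, because the warning rests on one laboratory's unquantified observation and these checks are reasoned, not validated. Use matched flies lacking FLP, with identical temperature, staining and imaging. Siblings spared the heat shock can still make spontaneous clones.

3. At each stage, take the green fractions in controls (L) and experimental chambers (G). Estimate the mutant fraction as m = (G − L)/(1 − L). Complete penetrance would appear as roughly m/G, assuming all mutants are green and both groups leak equally.

4. Most importantly, remake the stage 8–9 clones with a Gal4-independent marker, such as loss of ubiquitin-driven nuclear GFP. Part the ovarioles gently with needles, and pipette only after fixation, using 1000 µl tips.

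5. Screen for damage, which can remove both nuclear GFP and aPKC from healthy-looking cells and so imitate your phenotype. Look for twin spots away from the naturally brighter polar and stalk cells. Distrust patches with residual GFP or dimmed adjacent nurse cells, and exclude those with condensed DNA and diffuse nuclear signals. These signs may miss some damage, so also examine identically handled ovaries that cannot form clones.

6. Compare penetrance between the two marking systems at the same stage.

If the normal-looking mutants vanish, mislabelling was the likely explanation, and your argument for redundancy goes with them. If they remain, consider perdurance or compensation, and compare the double mutant with both singles using the independent marker.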